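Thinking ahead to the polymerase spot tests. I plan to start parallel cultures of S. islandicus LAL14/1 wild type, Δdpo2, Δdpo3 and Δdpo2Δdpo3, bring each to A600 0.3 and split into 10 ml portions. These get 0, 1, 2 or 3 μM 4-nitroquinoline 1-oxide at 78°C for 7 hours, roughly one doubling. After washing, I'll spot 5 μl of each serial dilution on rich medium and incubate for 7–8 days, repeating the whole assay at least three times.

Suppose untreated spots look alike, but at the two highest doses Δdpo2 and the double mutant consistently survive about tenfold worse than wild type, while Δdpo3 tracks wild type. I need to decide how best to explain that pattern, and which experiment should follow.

The useful feature of that pattern is that sensitivity follows the dpo2 deletion in both strains, while removing dpo3 adds nothing. 4-Nitroquinoline 1-oxide is reduced inside cells to a species that forms bulky purine adducts, and it also causes oxidative damage. PolB2 is damage-inducible in Sulfolobus, so a role in getting replication past those lesions fits well.

I would first ask whether the spots reflect growth during exposure instead of survival. In roughly one doubling, even complete arrest of one strain would give only about a twofold difference, well short of tenfold. Washing limits continued exposure, and 7–8 days gives delayed survivors reasonable time to appear. Loss of drug at 78°C should affect all the density-matched cultures similarly.

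The other alternative is that the deletion disturbs a neighbouring gene, or that both strains inherited a second mutation. Either would have to produce substantial drug sensitivity with normal untreated growth. That is less likely than loss of the polymerase itself, but agreement between the single and double cannot exclude it, since they may share both the deletion junction and their ancestry.

The best explanation is therefore that PolB2 promotes survival of this damage, while PolB3 makes no detectable contribution and does not substitute for it. Seeing the difference only at 2 and 3 μM is consistent with other pathways coping at lower lesion loads. Translesion synthesis is the leading mechanism, although survival alone cannot distinguish it from repair synthesis.

I would next complement Δdpo2 with dpo2 under its native promoter, alongside an empty vector and a catalytically inactive version, confirming comparable protein levels and counting colonies at 2 and 3 μM. Rescue by the active enzyme alone would confirm the gene and show that its polymerase activity is needed. After that, a loss of drug-induced mutagenesis in Δdpo2 would point specifically to error-prone lesion bypass.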